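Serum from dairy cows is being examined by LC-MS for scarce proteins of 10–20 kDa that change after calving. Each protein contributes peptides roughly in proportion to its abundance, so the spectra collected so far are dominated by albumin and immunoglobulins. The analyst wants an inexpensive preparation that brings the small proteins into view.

Most people would try buffered urea and 50% acetonitrile. However, suppose albumin clears at solvent fraction A and the target starts precipitating at T. Separation requires A ≤ f < T. Since A is about 0.60, half solvent falls short. Salt lowers T, closing the interval, while urea may raise A and acetonitrile already partly unfolds proteins. Therefore, dilute with water alone. Solvent volume equals aqueous volume × f/(1 − f), so 50 µL each of serum and water need 150 µL. Because T is poorly established, immunoblot supernatant and pellet for each target.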